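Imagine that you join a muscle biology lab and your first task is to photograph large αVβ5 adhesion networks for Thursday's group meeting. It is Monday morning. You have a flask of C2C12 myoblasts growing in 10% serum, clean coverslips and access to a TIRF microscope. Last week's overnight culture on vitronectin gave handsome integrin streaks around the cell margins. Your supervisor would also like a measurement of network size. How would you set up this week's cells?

Plate them on fibrillar collagen I. I know you want vitronectin, because it binds this integrin, but you would wait about ten days for large networks. Collagen gets you there in one to three. Nobody has settled why, and the comparison relies on selected images, so seed both and count cells with networks each day.

Work on ice. Take eight measures of collagen at 3–4 mg/mL, one of 10× DMEM and one of 10× reconstitution buffer. You want pH 7.4, with roughly 26 mM bicarbonate and 20 mM HEPES. Give it 3 minutes at 9,000 g at 4 °C, then wipe it across cold glass, thinly enough for TIRF. Allow 5 minutes on ice and half an hour at 37 °C in 5% CO₂. Seed it wet and fix on Wednesday. Don't assume a dilute acidic coating will do the same job.

Now, what do you measure? Draw around the connected structures that have αV and stonin1 and lack paxillin. If you draw around clathrin, you will lose most of the network, so report those plaques separately.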